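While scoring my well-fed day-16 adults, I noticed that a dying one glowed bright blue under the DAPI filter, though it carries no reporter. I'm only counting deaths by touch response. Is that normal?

Yes, that's normal. It's called death fluorescence, and it comes from anthranilate compounds stored in the gut granules. As the worm dies, a wave of necrosis ruptures the granules, producing a blue burst that usually travels along the intestine from head to tail. No reporter is needed.

For your scoring:

1. Keep touch response as your criterion. The glow peaks around death and fades over several hours, so daily checks would miss many.
2. Prod the head and tail gently and watch for a few seconds, since old worms may only twitch. Recheck any responders next time, even if they glow.
3. Score under white light, because repeated UV exposure stresses worms and can shorten lifespan. One brief look is no reason to censor the plate.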